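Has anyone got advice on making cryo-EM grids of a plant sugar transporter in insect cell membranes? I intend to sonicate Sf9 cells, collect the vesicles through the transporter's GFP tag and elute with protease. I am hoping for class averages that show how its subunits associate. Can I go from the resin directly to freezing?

I would try size exclusion first. Avian TRPM8 vesicles from HEK293 cells have poor signal-to-noise after capture alone, and a column greatly improves contrast and spreading. That benefit is unconfirmed for your protein and host, so check it.

Concentrate and spin the eluate, then run half over Superose 6 and collect the void peak. Concentrate both halves to equal volumes and immediately freeze at least two grids each, identically. Compare contrast, distribution and class averages at matched defocus. If both are poor, revisit expression, vesicle size, concentration and ice. Otherwise, keep the column unless the untreated half is consistently good.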